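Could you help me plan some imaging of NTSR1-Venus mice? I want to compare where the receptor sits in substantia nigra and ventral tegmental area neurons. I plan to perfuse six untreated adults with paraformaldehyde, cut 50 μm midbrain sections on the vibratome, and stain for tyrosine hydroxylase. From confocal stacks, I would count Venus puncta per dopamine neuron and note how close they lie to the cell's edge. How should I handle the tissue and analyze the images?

A standard histology workflow will suit this. Special handling comes up with live midbrain slices, which show internal NTSR1-Venus puncta before any agonist, possibly because cutting releases endogenous peptide. For those, one takes a baseline from every slice and tries recovery in the antagonist SR48692. Your brains will be fixed before they meet the blade, so sectioning cannot trigger internalization and you need no antagonist.

1. Perfuse with buffered saline followed by 4% paraformaldehyde under your approved protocol. Postfix all brains for the same length of time.

2. Cut your 50 μm sections into phosphate-buffered saline, protect them from light, and choose matching anatomical levels from each mouse.

3. Block, permeabilize and stain for tyrosine hydroxylase, using a far-red secondary antibody that separates well from Venus. Include a section without primary antibody, and a wild-type section to show autofluorescence.

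4. Mount the sections and collect stacks from both regions with identical laser power, gain and optical spacing. Avoid saturating the bright spots.

5. Code the files and outline neurons in the tyrosine hydroxylase channel, so that Venus brightness does not influence which cells you select.

6. Apply one size range and one intensity threshold throughout. Record puncta per cell, cell volume and each punctum's distance from the outline. Expect puncta along neuronal membranes, since that is how this receptor looks in perfusion-fixed brain, and include them as part of the distribution you are describing.

7. Average the cells within each region of each mouse. Then compare nigra with ventral tegmental area as paired measurements across your six animals, and report the result as the receptor's distribution at fixation.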